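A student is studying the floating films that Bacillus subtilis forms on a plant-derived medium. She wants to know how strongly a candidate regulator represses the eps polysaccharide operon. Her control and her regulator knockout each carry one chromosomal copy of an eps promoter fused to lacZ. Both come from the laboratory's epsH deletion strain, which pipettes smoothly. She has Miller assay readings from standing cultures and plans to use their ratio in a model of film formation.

A mutant-to-control ratio describes a regulator's effect in the genetic background where it was measured. A deletion present in both strains cancels only if it does not interact with the regulator mutation.

**1. Can her ratio go into the model?**

Not yet. Film-forming cells make polysaccharide, and hers cannot. Blocking synthesis can make a regulator appear to repress the polysaccharide's promoter about twofold when it does almost nothing in intact cells. Repeating the assay or rebuilding the strains would preserve that interaction.

**2. How should she obtain the number she needs?**

She should build wild type and knockout with every matrix gene intact and the same single-copy reporter. She should grow independent cultures of these beside her original pair, without shaking, in the medium and at the temperature used for films.

She then collects film and liquid together, disperses them thoroughly, and reads OD600 from the suspension she assays. If clumps remain, she checks against total protein, since undercounted biomass inflates activity. She corrects for debris as follows:

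Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

Her result is knockout divided by wild type in the intact pair, with a confidence interval and the absolute difference. A ratio near one means the model should contain no substantial transcriptional effect.

**3. What are the epsH strains still good for?**

They test for genetic interaction. She fits a two-way ANOVA to log activity and examines the regulator-by-background term. If the ratios agree within a usefully narrow interval, the convenient strains are acceptable for this promoter and condition. Otherwise, she verifies genotypes and normalisation and uses the intact value.

Evidence for this distortion is limited to one regulator and promoter in another species, and its cause is unknown. Her four strains will show whether it is present in Bacillus, and in which direction.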